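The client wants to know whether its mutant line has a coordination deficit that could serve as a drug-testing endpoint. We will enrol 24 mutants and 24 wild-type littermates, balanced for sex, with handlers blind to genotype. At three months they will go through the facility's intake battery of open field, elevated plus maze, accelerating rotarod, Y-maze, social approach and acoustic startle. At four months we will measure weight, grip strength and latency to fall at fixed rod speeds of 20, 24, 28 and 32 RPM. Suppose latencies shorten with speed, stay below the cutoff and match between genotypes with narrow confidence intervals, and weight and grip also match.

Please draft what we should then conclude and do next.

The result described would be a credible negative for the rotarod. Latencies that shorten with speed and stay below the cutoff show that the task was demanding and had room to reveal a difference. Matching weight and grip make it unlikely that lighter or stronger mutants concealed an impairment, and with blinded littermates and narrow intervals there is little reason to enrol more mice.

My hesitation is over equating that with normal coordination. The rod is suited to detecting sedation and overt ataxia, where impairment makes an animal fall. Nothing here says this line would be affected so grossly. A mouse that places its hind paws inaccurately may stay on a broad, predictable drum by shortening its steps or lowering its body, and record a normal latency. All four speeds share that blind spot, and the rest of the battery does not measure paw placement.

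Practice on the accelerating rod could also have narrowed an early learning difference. Would an impaired mouse that had learned the rod look any different from a normal one in these data? It might not. Latency reflects skill as well as coordination, motor skills can last for weeks, and equal practice may help most the group with most to learn. I cannot tell how much the intake trials taught, so the negative holds only for mice with that history. Separating the two readings requires a task they have not practised.

I would tell the client: "In mice previously tested on the accelerating rotarod, fixed-speed latencies did not differ detectably at four months, and weight and grip were comparable. A deficit compensated by training cannot be excluded."

Next, within the same week, run the cohort on an unfamiliar narrow beam, which also addresses paw placement. Score slips blind and trial by trial, since an early gap could close. Excess slips would give a candidate endpoint without proving that practice masked it, while another precise match would support preserved coordination at this age.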